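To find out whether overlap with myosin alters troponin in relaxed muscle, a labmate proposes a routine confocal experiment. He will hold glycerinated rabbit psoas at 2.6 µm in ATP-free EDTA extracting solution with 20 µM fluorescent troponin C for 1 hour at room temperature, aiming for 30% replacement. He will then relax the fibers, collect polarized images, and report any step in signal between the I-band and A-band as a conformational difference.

Separate orientation from brightness before interpreting any step. Record all four combinations of parallel and perpendicular excitation and emission, and obtain P2 = (3⟨cos²θ⟩ − 1)/2, where θ is the angle between probe and filament. This matters because the proposed exchange leaves troponin C brighter in the I-band while its relaxed P2 stays flat. The planned analysis could therefore report a conformational change where orientation is constant.

Not every lab gets the same pattern, so he should check his own. He can measure the point spread function (PSF), blur a uniformly labeled sarcomere model with it, and overlay his total intensity. If the curves agree, he can keep the label density ρ uniform. If they disagree, he should fit ρ by zone and confirm that the orientations hold under both treatments.

Blur also mixes the bands, and a workable fitting model is observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ means convolution. Nonspecific binding should enter as an adjustable assumption, starting at 10%.

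My recommendation is to keep the labeling protocol and compare the bands by fitted P2.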